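Detergent extraction is meant to reveal which proteins sit on a cell's microtubules. Destroy the microtubules, and those proteins should vanish from the insoluble residue. Yet dynein, a true binder, increases, probably by moving to the nuclear envelope, which stays behind too. A fraction reports on everything in it, whatever we call it.

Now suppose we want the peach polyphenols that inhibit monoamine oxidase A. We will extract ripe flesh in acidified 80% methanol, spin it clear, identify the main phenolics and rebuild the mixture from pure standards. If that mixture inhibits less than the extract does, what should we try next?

Our "polyphenol extract" is likewise defined by solubility alone, so other residents can contribute to its signal. Protein could be our nuclear envelope, although here it would add to the effect we seek. We might spend months hunting a potent polyphenol that doesn't exist.

In apple, thaumatin-like protein survives this extraction, giving a band near 33 kDa, and the protein fraction inhibits the enzyme. To see whether peach behaves similarly, put extract from 20–35 mg of flesh on a reducing SDS gel and stain with Coomassie. Separate any protein by non-denaturing gel filtration, verify that the polyphenol pools lack it, and assay both before buying more standards.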